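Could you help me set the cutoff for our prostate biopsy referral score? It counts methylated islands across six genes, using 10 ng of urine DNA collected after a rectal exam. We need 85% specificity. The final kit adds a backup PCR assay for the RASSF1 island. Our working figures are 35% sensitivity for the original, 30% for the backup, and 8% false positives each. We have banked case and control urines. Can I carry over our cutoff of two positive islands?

Recheck it first, because the backup will probably raise scores in both groups. Your input contains few tumor molecules, fragmentation separates regions of the island, and bisulfite treatment leaves two distinct strand templates. The assays can therefore flag substantially different men, even after a rectal exam.

1. Calculate the union under independence. With proportions, U = a + b − ab, so your cases give 0.35 + 0.30 − 0.105 = 0.545.

2. Allow modestly for shared tumor shedding. Use M + k(U − M), where M is the better rate and k starts at 0.7. Expect RASSF1 to be positive in about 49% of cancers, up from 35%.

3. Do the same for controls. U is about 0.154, giving a forecast of 13%, up from 8%. Any newly positive control who already has one other positive island will cross your cutoff.

4. Confirm that the amplicons are short and occupy different parts of the island, preferably on opposite strands. Run both for everyone, accept either as positive, and retain the stronger signal. Award RASSF1 only one point, or this island alone could trigger referral.

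5. Pilot the kit on your banked urines, since cell line DNA lacks their fragmentation. Recalculate M and U, measure the combined rate C, and estimate k = (C − M)/(U − M) separately for cases and controls. Bootstrap patients for intervals. The starting value of 0.7 has little evidence behind it, and your pair could be anywhere from largely redundant to independent.

6. Recompute every man's full score and find the cutoff that meets 85% specificity. Keep the backup if the cancers it adds justify its false positives at that cutoff. The gain for the panel may be smaller than the gain for RASSF1, because other genes will already catch some of those men.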